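Have you ever asked what your control goes through in order to become a control? Malaria researchers keep engineered parasites on a drug to sustain a transport protein, then withdraw it to see what fails. But transport can already be poor on the drug, possibly because expression falls short of normal, so the comparison makes the protein look dispensable.

People studying Chlamydia have a related difficulty. Infection builds up methyl marks on host histones, and simply refeeding the cells during dosing reduces that buildup, perhaps by restoring cofactors for the enzymes that remove the marks. In each case, part of the effect is spent before the comparison begins. I thought of both when I read your outline.

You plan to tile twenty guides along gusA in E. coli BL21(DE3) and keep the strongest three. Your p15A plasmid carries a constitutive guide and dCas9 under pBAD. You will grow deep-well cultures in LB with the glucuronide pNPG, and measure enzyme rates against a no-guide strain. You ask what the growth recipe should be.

The open choice is what all the wells receive to turn on dCas9. Most people would add 0.2% arabinose, but that alone holds GusA down, probably through catabolite repression. Like refeeding, it would drain the signal, and your no-guide strain, like the parasites on their drug, would be impaired while passing for normal. You could end up choosing three winners largely from noise.

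Those parasites need their drug, whereas your cells can do without the sugar. This plasmid leaks enough dCas9 for the best guides to repress about 100-fold, so write the recipe with no arabinose. Dilute 1:50 into selective LB with 1 mM pNPG, grow for three hours at 37°C, and wash before permeabilizing. Try a few guides against the early non-template strand first. Should every one prove weak, raise arabinose from very low doses, keeping only those that leave control activity intact.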